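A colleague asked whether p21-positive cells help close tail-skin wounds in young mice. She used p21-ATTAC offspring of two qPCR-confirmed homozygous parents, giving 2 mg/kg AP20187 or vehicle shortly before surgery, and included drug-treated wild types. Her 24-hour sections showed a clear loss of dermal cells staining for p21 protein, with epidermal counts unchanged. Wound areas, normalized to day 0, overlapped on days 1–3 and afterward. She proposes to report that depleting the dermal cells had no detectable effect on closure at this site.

Review: A null result from this line deserves suspicion when the animals are heterozygous and killing is unverified. One copy probably provides too little caspase for a single 2 mg/kg dose, and the remedy then is to repeat in homozygotes. Here both parents were homozygous, so all the offspring were too, and the sections show that the drug worked. There is no reason to breed again.

Her schedule is also sound. Injured skin begins turning stored mRNA into p21 protein after roughly 90 minutes, and the cells count most in the opening days. She dosed at surgery and measured through that period.

She should go ahead with the ordinary analysis, comparing groups with the mouse as the experimental unit and giving the difference with a confidence interval. Her wording properly confines the claim to dermal cells, since the keratinocytes remained. Laboratories have had mixed outcomes with this kind of ablation, so a delay was never assured. Before submitting, she should check how large a delay her interval still allows and state it.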